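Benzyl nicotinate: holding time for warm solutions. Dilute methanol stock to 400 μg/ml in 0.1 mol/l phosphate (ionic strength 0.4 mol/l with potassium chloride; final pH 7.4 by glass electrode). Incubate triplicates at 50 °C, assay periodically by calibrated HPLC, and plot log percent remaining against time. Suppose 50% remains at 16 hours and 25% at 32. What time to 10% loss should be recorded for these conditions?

The concentration halves in the first 16 hours and halves again in the next 16, so the log plot is straight and the loss is pseudo-first-order. This is expected for an ester hydrolysing at fixed pH. The ester is only about 1.9 mmol/l, so the acid released is easily absorbed by 100 mmol/l phosphate.

Could the potassium chloride distort the rate? A substantial primary salt effect requires both reactants to be charged, and benzyl nicotinate is essentially neutral at pH 7.4. Salt also shifts the phosphate equilibrium, but the pH was measured in the final mixture. Any small remaining effect is constant throughout the run and belongs to the medium for which the holding time is being quoted, so no correction is needed.

The observed rate constant is k = 0.693/16 h = 0.0433 per hour, corresponding to a slope of −0.0188 per hour on the base-ten plot. The time to 90% remaining is ln(100/90)/k = 0.1054/0.0433 = 2.43 hours, at which point 360 μg/ml is left. This is shorter than the 3.2 hours obtained by simple proportion from the half-life, because the absolute rate of loss is greatest at the start.

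**Record a time to 10% loss of about 2.4 hours at 50 °C in 0.1 mol/l phosphate, pH 7.4, ionic strength 0.4 mol/l.**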